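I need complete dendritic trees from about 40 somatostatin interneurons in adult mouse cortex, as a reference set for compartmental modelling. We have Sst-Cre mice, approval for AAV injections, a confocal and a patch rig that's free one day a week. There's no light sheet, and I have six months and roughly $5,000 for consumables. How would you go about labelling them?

I would use sparse, bright AAV labelling and image thick, cleared sections on your confocal. Patching 40 cells on one day a week would be tight, and 300 µm slices cut off many dendrites.

Since Sst-Cre labels too densely on its own, mix a Cre-dependent Flp AAV, heavily diluted, with a Flp-dependent EYFP AAV at about 2 × 10¹² vg/ml. The first sets cell number while the second keeps them bright. Pilot Flp dilutions of 1:1,000, 1:10,000 and 1:100,000 in two mice each, injecting 100 to 200 nl per site and waiting three to four weeks. Aim for a handful of well separated cells per site.

Perfuse with 4% PFA, postfix overnight and cut 800 µm to 1 mm coronal slabs, keeping them in order. Clear with CUBIC, adding about a week of anti-GFP staining if tips are faint, and measure the tissue before and after to correct for swelling. Check your objective's working distance first, as you need an immersion lens suited to the clearing medium that reaches at least halfway through. Failing that, use serial 300 µm sections and join branches across the cuts.

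Tile at roughly 0.2 to 0.3 µm per pixel with 1 µm steps or finer, and trace in Fiji's SNT. Choose somata near the middle of the slab and accept only trees whose every tip ends naturally. Diameters strongly affect your models and thin branches are blurred optically, so reimage accessible ones at high NA and test sensitivity to that error. Record layer and confirm somatostatin in a subset, since this line also labels some fast-spiking cells.

Allow six weeks for the pilot, two months for another 10 to 12 mice and the remainder for tracing. Two stock viruses and reagents should fit your budget. If the models need matched physiology, use rig days for 10 to 15 fills with 0.3% biocytin, and look at the Allen Cell Types Database for more.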